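How much of a sample has to survive for me to measure it? I've been reading about the exon junction complex, which locks around spliced RNA. The detergent Empigen removes looser associations, but this assembly holds, so even an indirectly bound subunit pulls down RNA without crosslinking.

Then there are spiders, shelved warm for years in 95% ethanol, whose RNA can still supply thousands of gene sequences. Drying probably slows breakdown, and fragments are enough. Both methods need only something tough to remain.

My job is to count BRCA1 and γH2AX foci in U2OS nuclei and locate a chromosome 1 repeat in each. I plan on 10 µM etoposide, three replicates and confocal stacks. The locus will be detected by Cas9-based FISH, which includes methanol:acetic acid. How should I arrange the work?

Again a rough step precedes the readout, and I could easily underestimate what lasts. Acid is my detergent, and bound antibody might be my durable remainder, though I can't claim a lock. Dismissing it would cost me same-cell data.

The particular fact I need is that acid first largely abolishes histone staining, whereas finished staining can survive with no crosslinker. I'll fix in −20°C methanol for 5 minutes, apply primaries overnight and secondaries for an hour, then use cold 1:1 acid fixative for 20 minutes. Contrast may drop, so I'll set thresholds on fully processed cells. Since other labs report mixed results, I'll verify each antibody's counts against methanol-only coverslips, including after FISH.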